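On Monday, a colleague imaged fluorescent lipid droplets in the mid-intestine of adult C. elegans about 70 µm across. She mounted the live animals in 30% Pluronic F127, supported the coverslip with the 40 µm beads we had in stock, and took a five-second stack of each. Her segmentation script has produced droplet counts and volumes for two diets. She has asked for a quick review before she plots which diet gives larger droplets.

Plotting these volumes now could pass off movement as droplet size, because a drifting droplet is stretched across slices or counted twice. Adults travel around 120 µm in five seconds in uncompressed gel, and her 40 µm gap only reduces that to about 24 µm. It provides too little friction against the glass.

She should repeat the imaging with 30 µm polystyrene beads, which should leave 1–2 µm. Compression, calculated as 1 − (bead diameter / worm diameter), then rises from 0.43 to 0.57, within the 0.5–0.6 target.

The beads go into 30% w/v F127 at 4°C. She should apply this around worms in 10 µL of buffer and onto the coverslip, press down to a single bead layer within two minutes, and let it set at room temperature. Adults cope well with ten minutes of this and can be washed free with buffer.

The mount has not worked equally well everywhere, so she should track a landmark at five-second intervals in several animals, then register any small residual shifts before segmenting.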